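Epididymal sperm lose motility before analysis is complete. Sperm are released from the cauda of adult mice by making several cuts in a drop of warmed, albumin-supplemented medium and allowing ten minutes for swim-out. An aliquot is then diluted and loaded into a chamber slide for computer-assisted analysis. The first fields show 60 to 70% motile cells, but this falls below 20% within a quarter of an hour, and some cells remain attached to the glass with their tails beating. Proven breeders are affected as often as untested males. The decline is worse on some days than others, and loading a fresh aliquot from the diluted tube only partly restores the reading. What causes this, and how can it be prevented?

The likeliest cause is that the diluted medium drifts in pH or temperature, with sticking to the glass adding to the loss. Partial recovery with a fresh aliquot points to trouble in both tube and slide, and the proven breeders argue against a problem with the males.

Check the buffer first. Bicarbonate media such as HTF turn alkaline within minutes in small volumes in air, and variable equilibration would explain the bad days. Equilibrate overnight at 37°C in 5% CO2 and keep the tube there, loosely capped. For bench work, use medium with about 20 mM HEPES at pH 7.4. Warm the tips and slides, and confirm 37°C at the slide with a probe, since stages can run hot or cold.

Attached cells with beating tails are alive, but the software may score them as immotile. Make sure the diluent also contains albumin, usually 3 to 5 mg/mL BSA, and use coated chambers 80 to 100 µm deep, because shallow ones restrict mouse sperm. If sticking persists, try another slide or BSA lot.

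Heavy dilution and shear also shorten survival. Keep the stock concentrated, dilute to roughly 1 to 2 million/mL just before each reading, and use wide-bore tips without vortexing.

To separate these causes, split one sample between your usual diluent and fresh HEPES medium with BSA, and keep some undiluted stock in the incubator. Read freshly loaded chambers at 0, 5 and 15 minutes, then reread the original slides and check the pH. Rescue by the new medium implicates the diluent. Survival only in the stock suggests dilution or bench temperature, while extra loss on the original slides indicates sticking, drying or the stage. If everything declines, remake the medium and check its osmolality is around 280 to 290 mOsm/kg.

Meanwhile, record at least 200 cells within two minutes of loading, at a fixed time after swim-out, and analyse the videos afterwards.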